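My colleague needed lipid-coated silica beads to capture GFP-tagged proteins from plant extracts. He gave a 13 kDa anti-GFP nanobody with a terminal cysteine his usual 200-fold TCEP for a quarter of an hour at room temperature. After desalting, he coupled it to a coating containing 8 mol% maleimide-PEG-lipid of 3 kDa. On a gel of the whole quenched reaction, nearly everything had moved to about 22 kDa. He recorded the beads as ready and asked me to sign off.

I would hold the batch. His gel shows that the protein reacted, but he has not asked how many times. Subtracting 13 from 22 and dividing by the lipid's 3 kDa suggests three tethers. One tether belongs near 16 kDa.

The likeliest cause is that TCEP reached the nanobody's internal disulfide, leaving two extra cysteines for the crowded maleimides. That could distort the protein or pin it sideways, although a loss of capture cannot be assumed.

He should repeat the preparation with the reduction on ice, or shortened to 5 minutes at room temperature, and remove TCEP immediately. He should also lower maleimide-lipid to 4 mol%, making up the difference with methoxy-PEG-lipid. Much less than that risks poor yield.

These are liposome starting values, so he needs to compare a few settings on his beads, including the original. I would approve one that couples most of the protein, puts most conjugate near 16 kDa, and captures GFP specifically. Stating an exact tether count would take mass spectrometry.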